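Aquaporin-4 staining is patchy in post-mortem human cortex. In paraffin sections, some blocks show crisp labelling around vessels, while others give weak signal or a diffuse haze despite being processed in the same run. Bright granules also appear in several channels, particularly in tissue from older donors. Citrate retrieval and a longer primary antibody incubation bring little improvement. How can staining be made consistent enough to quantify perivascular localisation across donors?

Differences in fixation between blocks are the likeliest cause, and the granules are almost certainly lipofuscin. Plot staining quality against time in formalin and post-mortem interval, then test serial sections from good and poor blocks, including a no-primary control.

Prolonged fixation masks epitopes, so compare citrate with Tris-EDTA at pH 9 for 20 minutes at 95 to 98°C. Use freshly cut sections on adhesive slides, and titrate the antibody overnight at 4°C. Recovery points to masking. If GFAP and a vessel marker such as collagen IV also remain poor, suspect degradation and exclude the block by preset criteria.

Granules that persist without primary antibody confirm autofluorescence. Quench with TrueBlack or 0.1% Sudan Black B in 70% ethanol for about ten minutes. Sudan Black adds far-red background, so check that channel.

Some haze may be real, because AQP4 redistributes away from endfeet with ageing and Alzheimer's pathology. Suspect this if it disappears without primary antibody and the subpial glia limitans remains crisp.

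For quantification, select vessels using the vessel marker, blind to donor, and measure the background-subtracted ratio of perivascular to surrounding neuropil signal. Keep imaging settings and cortical layers constant, include a reference block in every run, and adjust for fixation time. If fluorescence stays unreliable, use polymer-based DAB detection, which avoids autofluorescence but is only semi-quantitative.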